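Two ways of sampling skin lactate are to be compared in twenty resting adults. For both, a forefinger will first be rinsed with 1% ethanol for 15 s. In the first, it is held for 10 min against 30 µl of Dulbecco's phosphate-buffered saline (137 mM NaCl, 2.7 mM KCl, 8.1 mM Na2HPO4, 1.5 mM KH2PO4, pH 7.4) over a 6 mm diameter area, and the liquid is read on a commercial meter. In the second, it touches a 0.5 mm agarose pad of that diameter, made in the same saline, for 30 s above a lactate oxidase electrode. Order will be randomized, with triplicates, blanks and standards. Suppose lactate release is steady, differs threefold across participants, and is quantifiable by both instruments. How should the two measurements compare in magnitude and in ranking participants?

Both of your methods collect lactate from the same area, about 0.28 cm², so the concentration depends on collection time and receiving volume. The liquid collects for twenty times as long, into 30 µl against the pad's 14 µl, giving a concentration ratio of about 20 × 14/30, or nine.

I considered whether sweat could shift the pH enough to affect the enzyme. Your drop contains about 290 nmol of phosphate, and ten minutes would bring roughly 0.3 to 3 µl of sweat. Its lactate is mostly already ionized, so even a generous few tens of nanomoles of acid would lower the pH by only a few tenths. That should hardly disturb a threefold spread, and the pad receives much less.

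Timing matters more for the pad, because lactate needs a couple of minutes to cross 0.5 mm of gel. A reading taken at 30 s against uniformly loaded standards would understate its average concentration, possibly by about tenfold. With fixed thickness and timing, though, that factor is the same for everyone.

You should expect the two methods to rank participants essentially alike, each showing about a threefold range, with swaps mainly between close neighbours. The liquid should contain about twenty times as much lactate at roughly nine times the pad's average concentration, and the apparent gap will be larger if you read the pad before it equilibrates. Once you allow for that lag and convert to amount per area per minute, the release rates should roughly agree.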